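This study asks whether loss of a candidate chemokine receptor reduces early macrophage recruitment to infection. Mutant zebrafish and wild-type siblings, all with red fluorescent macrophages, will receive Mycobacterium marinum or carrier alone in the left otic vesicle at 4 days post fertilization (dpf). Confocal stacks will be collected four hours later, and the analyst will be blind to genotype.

The primary outcome will be the number of macrophages inside the vesicle plus the number in a band of surrounding tissue. Stacks must cover both regions, and both counts will also be reported separately. At 4 dpf, recruited macrophages enter less readily than at 3 dpf and collect around the ear. Interior counts could therefore be low in both genotypes and conceal a real defect.

The evidence for this pattern is qualitative, and no band width has been validated. In a wild-type pilot, we will plot macrophage density against distance from the wall and end the band where the infected and mock curves meet. This width will be fixed before genotypes are compared. Movies of a few larvae from one to five hours after injection will check that the region captures the gathering cells.

For each genotype, net recruitment will equal the mean infected total minus the mean mock total, which accounts for resident and wound-attracted cells. We will compare net recruitment between genotypes, then repeat the comparison with somewhat narrower and wider bands.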